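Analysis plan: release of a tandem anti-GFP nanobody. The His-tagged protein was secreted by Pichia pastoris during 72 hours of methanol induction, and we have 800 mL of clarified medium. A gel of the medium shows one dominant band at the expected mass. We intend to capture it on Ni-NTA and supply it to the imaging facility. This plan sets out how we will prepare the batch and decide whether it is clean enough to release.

Wash the resin-bound nanobody with 1% lauryldimethylamine N-oxide (LDAO), and require an absorbance spectrum as well as a gel for release. Protein from methanol-induced Pichia can carry a tightly bound yellow pigment that SDS-PAGE misses and that imidazole, high salt and Triton X-100 leave in place.

We will dialyze the medium against PBS and load two small columns. In 20 mM Tris, 150 mM NaCl, pH 8.0, the first will receive 20 column volumes (CV) with 20 mM imidazole, 20 CV with 1% LDAO, and 30 CV without additives, before elution with 300 mM imidazole. The second will omit LDAO.

Both eluates will be scanned against elution buffer at matched protein concentrations. Pigment appears as a broad peak near 400 nm. Release requires a colorless solution, no detectable absorbance from 350 to 500 nm, and preserved GFP binding. If untreated material passes, we will drop the detergent.

Support for this wash is limited to a few related nanobodies, so we will check the wash fraction for lost protein by gel. We will also measure residual LDAO before any use on live cells.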